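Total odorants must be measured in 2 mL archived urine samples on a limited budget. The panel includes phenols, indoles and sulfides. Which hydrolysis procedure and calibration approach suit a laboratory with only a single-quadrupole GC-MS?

I'd use enzymatic hydrolysis and matrix-matched calibration, with headspace SPME in SIM.

Incubate 0.5 mL urine with 0.5 mL of 1 M acetate buffer, pH 5, and about 1,000 units of Helix pomatia glucuronidase/sulfatase, sealed, overnight at 37 °C. Include enzyme blanks and verify cleavage with p-cresyl sulfate. Hot acid is cheaper for phenols alone, but destroys indoles.

Measure sulfides in both the digest and a separate, freshly thawed 0.5 mL without hydrolysis, since treatment can raise dimethyl trisulfide tenfold or more despite its having no conjugation site. Its source is uncertain, so also incubate pooled urine without enzyme. Salt all aliquots before extraction.

Prepare six calibration levels in pooled urine, adding one deuterated standard per class before extraction, such as labeled p-cresol, indole and dimethyl disulfide. Pilot a few urines to set separate ranges and spikes for treated and untreated aliquots. Reserve standard addition for spot checks because it consumes sample.

Indoxyl sulfate yields indoxyl rather than indole, so report totals as free plus released or formed by treatment.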